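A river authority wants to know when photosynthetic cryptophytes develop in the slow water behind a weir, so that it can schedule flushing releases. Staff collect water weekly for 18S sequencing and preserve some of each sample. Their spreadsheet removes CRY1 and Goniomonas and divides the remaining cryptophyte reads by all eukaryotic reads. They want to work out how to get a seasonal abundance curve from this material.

Reads arise from ribosomal genes, which cells carry whether or not they photosynthesize. Let P be the concentration of plastidic cryptophytes and H that of aplastidic cryptophytes surviving the exclusions. With mean gene copy numbers a and b, and T total eukaryotic copies per milliliter, the read share is roughly:

R = (aP + bH) / T.

The spreadsheet assumes H is negligible. Yet aplastidic cells apparently receive photosynthetic genus names and can outnumber phototrophs. R cannot separate P from H, and their changing ratio defeats any constant correction. P must therefore be measured in cells.

Label fixed cells on filters by CARD-FISH with a general cryptophyte probe, counterstain with DAPI, and score each for chloroplast autofluorescence. Verify probe specificity and that known phototrophs still fluoresce. Then:

P = (plastidic probe-positive cells / all DAPI-stained eukaryotes) × eukaryotes per milliliter.

Plot P as the seasonal curve. Support for a large H is limited and indirect, so estimate it locally by repeating the calculation for aplastidic cells and subtracting separately probed CRY1. Any Goniomonas labeled will remain in that estimate.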